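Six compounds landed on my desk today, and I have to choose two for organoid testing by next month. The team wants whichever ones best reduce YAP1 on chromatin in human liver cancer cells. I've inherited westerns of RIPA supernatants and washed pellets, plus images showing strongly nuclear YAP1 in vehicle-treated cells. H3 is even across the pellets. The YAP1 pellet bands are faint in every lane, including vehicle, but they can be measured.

Most people would rank those bands straight away. But vehicle cells have nuclear YAP1 that blots as soluble, so I could be ranking extraction losses. Plain fractionation serves for localization, whereas this decision needs chromatin association preserved. I'll repeat the treatments, crosslink intact cells with 1 mM DSP for 30 minutes, quench with Tris, and remove background with 6 M guanidine. Then I'll wash the pellets, cleave with DTT and blot. Not every lab sees washout, so I'll check no-DSP controls, actin removal and matched staining before picking compounds.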